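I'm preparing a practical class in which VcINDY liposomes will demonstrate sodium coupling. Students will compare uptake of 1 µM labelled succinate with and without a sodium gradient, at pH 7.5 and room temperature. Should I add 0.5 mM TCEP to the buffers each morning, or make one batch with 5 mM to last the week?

Your second option raises a background ingredient tenfold on the assumption that more is merely safer. But a side effect that is invisible at one concentration can take over at another. In bacterial cultures, modest phosphate buffering can leave an organic acid's effect unchanged, while heavy buffering makes it much more inhibitory, possibly through ionic strength.

Your counterpart is a reductant that has three carboxylates and would outnumber succinate, which has two, by five thousand to one. Students would see background counts with or without the gradient, and conclude that sodium does nothing.

Add 0.5 mM each morning. VcINDY transports normally at that level, but 5 mM TCEP wipes out uptake. It probably binds despite its size, and acid from the hydrochloride may contribute. If the protein needs no reductant, leaving it out is simpler still. Before the class, check the pH after adding TCEP, and confirm that initial uptake matches a TCEP-free sample with the same sodium and potassium and stands well above a protein-free blank.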